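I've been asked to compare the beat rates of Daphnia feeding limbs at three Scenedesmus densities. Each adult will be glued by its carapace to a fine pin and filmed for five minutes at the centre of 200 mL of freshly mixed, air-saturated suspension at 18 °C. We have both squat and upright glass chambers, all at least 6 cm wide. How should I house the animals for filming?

Oxygen is the obvious worry, but one animal cannot appreciably deplete that much saturated water in five minutes.

More interesting is that I have a choice of shapes for a feeding measurement. The proportions of a space can alter how an animal travels through it, and so how much it eats. Free Daphnia clear less in deep, narrow water, probably because they spend longer climbing and resting and encounter fewer cells.

That explanation needs an animal that travels, though, and mine will be on pins. They cannot climb or sink, and each will sit well away from the walls in food whose density I have just set. Matching depth to width would buy me nothing.

I'll simply take the chamber that gives the clearest side view, let each animal settle after mounting, film at 18 °C and count beats in slow playback.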